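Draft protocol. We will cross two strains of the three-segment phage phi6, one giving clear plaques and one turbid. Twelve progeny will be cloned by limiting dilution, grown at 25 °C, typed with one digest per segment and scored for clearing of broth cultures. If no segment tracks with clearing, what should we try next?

Comments. Each stock gets its identity from a dilution and a few marker sites. Dilution can deliver several founders, and sparse markers can overlook one, so a mixed population may pass as a single genotype.

Here, a lysate labelled with the turbid parent's segment might also hold the clear parent's version. Regrowth could let that minority dominate the readout, and you would discard a real association. This is only a suspicion in phi6, but influenza reassortants cloned and typed this way can carry both versions at levels ordinary sequencing sees, and often have mutations too. Before making more crosses:

1. Sequence all three segments from the scored lysates and your parental stocks.
2. Inspect the traces for both alleles at several sites along a segment, and list new mutations.
3. Plaque-purify, then type and score several subclones per lysate. Disagreement suggests a mixture.
4. Repeat the mapping with verified clones.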